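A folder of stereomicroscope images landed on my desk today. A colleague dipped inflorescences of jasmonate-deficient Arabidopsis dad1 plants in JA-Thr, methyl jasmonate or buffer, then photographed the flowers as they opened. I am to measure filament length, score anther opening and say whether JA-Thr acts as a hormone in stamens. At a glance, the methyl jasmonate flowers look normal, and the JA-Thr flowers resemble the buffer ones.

I'll ask for a matching JA-Ile dip before calling JA-Thr inactive. Even that genuine hormone barely restores fertility when put on the outside of jasmonate-deficient buds, and dipping is no dependable cure. Measuring stamens in place of seed still requires the compound to get inside while they can respond. Methyl jasmonate is volatile and less polar, so its success can't vouch for a conjugate. Neither could finding JA-Thr in ground-up flowers, which mixes stamens with everything around them.

The barrier is an inference from sparse evidence in aos backgrounds, so I need to check dad1 directly. I want at least six plants each on vehicle, 500 µM JA-Ile and 440 µM methyl jasmonate, treated daily for two weeks, with the volatile treatment in another cabinet.

If JA-Ile reliably restores the stamens, we repeat JA-Thr beside those controls, and a negative means lower activity or uptake. Otherwise we could try introducing solutions into buds, or COI1 binding with several JAZ proteins. For today, I'll supply the measurements and mark the activity as unresolved.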